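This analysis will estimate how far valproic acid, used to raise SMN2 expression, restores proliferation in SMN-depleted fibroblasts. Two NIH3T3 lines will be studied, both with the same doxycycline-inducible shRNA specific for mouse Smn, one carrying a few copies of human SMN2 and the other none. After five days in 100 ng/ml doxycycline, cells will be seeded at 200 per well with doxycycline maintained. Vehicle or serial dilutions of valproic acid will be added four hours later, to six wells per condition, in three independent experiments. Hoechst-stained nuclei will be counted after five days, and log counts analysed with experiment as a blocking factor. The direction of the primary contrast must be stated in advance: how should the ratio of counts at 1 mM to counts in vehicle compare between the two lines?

Depleting mouse Smn slows proliferation in both lines, but only one has SMN2 from which valproic acid can raise SMN protein. Because these cells remain limited by SMN, even a modest increase should accumulate into higher counts over five days. Valproic acid can also slow growth at millimolar concentrations, so each line will be compared with its own vehicle wells, and the line without SMN2 will estimate the drug's other effects.

Could valproic acid weaken the knockdown and let mouse Smn return? To mimic rescue through SMN2, it would have to do so preferentially in the SMN2 line. Both lines carry the same inducible shRNA, are already depleted at dosing and remain in doxycycline throughout. Any return of Smn should therefore benefit both, and probably the more severely depleted line without SMN2 most of all. That would narrow the expected difference, so it gives no reason to change the prediction.

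The primary contrast will be the line-by-treatment interaction on log counts, comparing 1 mM with vehicle and treating the three experiments as the independent replicates. It will be back-transformed to a ratio of ratios, with a 95% confidence interval. The line without SMN2 should have a ratio near or below one, and a ratio of ratios above one will support SMN2-dependent rescue.

The prespecified direction is that the ratio of counts at 1 mM to counts in vehicle will be higher in the line carrying SMN2.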